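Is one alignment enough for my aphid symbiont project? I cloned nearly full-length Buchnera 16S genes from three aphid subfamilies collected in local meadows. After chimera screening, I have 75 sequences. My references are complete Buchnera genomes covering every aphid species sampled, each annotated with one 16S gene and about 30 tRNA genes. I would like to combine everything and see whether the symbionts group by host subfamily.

Yes, combine them. Separate analyses become necessary when a bacterium has several divergent 16S genes. Each clone captures just one, so a single strain can land on different branches and create or conceal a host pattern. Your genomes cover all the sampled hosts and have one 16S gene apiece, so that cannot explain your branches. Sorting by copy type would serve no purpose.

Align all the clones and references with suitable outgroups. Build likelihood, parsimony, and Bayesian trees, using GTR with gamma rates for the two model-based analyses. Bootstrap the first two 1,000 times, and check the third for convergence.

Even a single-copy gene can give different trees under different methods, so take their strict consensus and mark the aphid subfamilies on it. A surviving clade confined to one subfamily is most convincing when it includes several aphids from several meadows. Leave collapsed branches uninterpreted, and use genome comparisons if you need finer distinctions than 16S provides.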